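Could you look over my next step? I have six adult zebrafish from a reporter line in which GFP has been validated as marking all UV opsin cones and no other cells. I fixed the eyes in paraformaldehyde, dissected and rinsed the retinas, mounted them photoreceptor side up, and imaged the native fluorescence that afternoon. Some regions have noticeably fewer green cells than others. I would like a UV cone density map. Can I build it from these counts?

Yes, count the green cells and map them directly. Label counts become doubtful after wholemount in situ hybridization, whose harsh processing appears to remove photoreceptors in patches. In that situation, you would use the label to identify the cone type and take densities from an unhybridized eye. Your retinas were only fixed, rinsed and mounted, and the signal comes from a validated reporter. They never underwent that processing, so a second preparation is unnecessary.

Outline each retina, record its orientation, and lay a grid with a random start over it to give about 200 sites. Count GFP cells in an unbiased frame at each site, aiming for a coefficient of error below 0.1. Divide each count by the frame area in mm², and sample more finely around the peaks. Then smooth with a Gaussian kernel matched to the grid spacing.

Exclude dissection tears and folds as you normally would, and compare the six maps. Sparse regions that recur in intact tissue can be read as real regional differences in UV cone density.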